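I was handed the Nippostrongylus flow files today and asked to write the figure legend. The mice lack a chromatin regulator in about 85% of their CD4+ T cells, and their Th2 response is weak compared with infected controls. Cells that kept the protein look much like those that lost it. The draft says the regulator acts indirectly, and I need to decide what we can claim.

Before I trust those protein-positive cells as controls, I should ask who was giving them IL-4. Much of it normally comes from other responding T cells, and most of those are mutant. The escapers could be short of signal while the deleted cells are truly unable to differentiate. My plots would look the same either way, so "indirectly" has to go.

I need both genotypes inside a working response. I'll request irradiated CD45.1 recipients given half CD45.2 mutant and half CD45.1/CD45.2 control marrow. That lifts gene-sufficient cells from 15% to 1 − 0.5 × 0.85, nearly 60%. We'll wait eight weeks or more, then infect.

I'll gate live CD4+ singlets, drop host cells, and run a paired test on each donor's GATA3+ IL-4+ frequency. If controls respond and mutants lag, the defect is intrinsic. If both recover, it was probably environmental. If neither responds, I need a smaller mutant share.

My IL-4 explanation is untested, and the apparent escapers might just retain old protein. I'll sort some and genotype them.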